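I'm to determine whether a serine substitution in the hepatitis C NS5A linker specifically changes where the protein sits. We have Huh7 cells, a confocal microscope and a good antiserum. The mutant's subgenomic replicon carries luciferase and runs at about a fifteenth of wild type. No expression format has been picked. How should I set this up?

One alteration gives me two differences: a changed part and a slower system. Slowing anything can change its appearance, so I could blame this serine for what any faltering replicon would do. Stopping the system altogether creates another context again. T7 plasmids make some NS5A mutants cluster that look fine in replicons, and plasmid accounts of S225A disagree. I'd have to verify either plasmid outcome during replication anyway.

I'll start with replicons, then, and find two domain II mutants with the same handicap. Findings elsewhere are mixed, so I must test their behavior myself. At 72 hours I'll confirm similar protein levels and similar luciferase relative to the four-hour signal. Wild type, a phosphomimetic and a polymerase-dead control go alongside. I'll score distance from the nucleus separately from punctum number, and call a change specific only if the handicapped controls lack it.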